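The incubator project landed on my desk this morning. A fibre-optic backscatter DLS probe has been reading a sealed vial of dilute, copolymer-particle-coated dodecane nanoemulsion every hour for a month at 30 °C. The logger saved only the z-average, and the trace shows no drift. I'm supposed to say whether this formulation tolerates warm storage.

Hundreds of readings give me precision, but this probe still sees every size at once. Its average could hold steady while ripening widens the distribution, and warmth should hasten ripening. With no polydispersities saved, I can't call it either way. I'll incubate new replicate vials and separate the droplets by analytical centrifugation at the start and each week. Then I'll superimpose the volume-weighted curves, looking at width first, followed by the mean and any coarse tail or second population. I'll sign off only if those stay within replicate scatter.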